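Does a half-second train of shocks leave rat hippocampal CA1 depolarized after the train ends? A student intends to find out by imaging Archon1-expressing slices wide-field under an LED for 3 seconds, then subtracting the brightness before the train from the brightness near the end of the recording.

That difference could report hyperpolarization where there is none. Similarly lit Archon1 recordings in mouse cortex can fade several percent in that time, so check these slices.

Relative to starting brightness, stimulated trace = response + drift. A shock-free trace with identical field, light and duration contains only drift. Hence response ≈ stimulated trace − shock-free trace.

Applied to a second shock-free trace, this subtraction should yield zero, so the leftover estimates its error. Interpret the late signal if it greatly exceeds that leftover, and otherwise test it with an electrode.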